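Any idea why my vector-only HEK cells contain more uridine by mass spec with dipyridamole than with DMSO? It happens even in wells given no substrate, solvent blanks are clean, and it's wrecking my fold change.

Most likely, dipyridamole is trapping the cells' own uridine, although that mechanism is unproven. RNA and nucleotide turnover keep producing it, and it normally escapes into the buffer through ENT1 and ENT2, which dipyridamole blocks. That would explain your no-substrate wells.

- First try 50 nM nitrobenzylthioinosine (NBMPR), which spares ENT2 and tends to keep controls low. No inhibitor can be nearly as good. Compare both with dipyridamole and choose by fold change, even if the signal falls.
- To exclude endogenous uridine, use 13C/15N-labelled uridine as substrate and measure only that mass, with a differently labelled internal standard.
- If you keep dipyridamole, shorten the preincubation, or use it only in the ice-cold washes to limit efflux.
- Run no-substrate wells matched for cell line, inhibitor and timing, but subtracting them can make ratios unstable.

To confirm, sample cells and buffer over 20 minutes without substrate. Dipyridamole should raise cellular uridine while lowering its release. Also spike dipyridamole into a DMSO extract to exclude an analytical effect.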